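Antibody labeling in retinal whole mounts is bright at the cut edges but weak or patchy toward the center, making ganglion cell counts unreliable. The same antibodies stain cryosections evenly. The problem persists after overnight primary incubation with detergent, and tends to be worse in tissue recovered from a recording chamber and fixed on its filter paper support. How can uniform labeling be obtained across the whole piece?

The likeliest problem is antibody access. Residual vitreous and the inner limiting membrane cover one face and the filter covers the other, leaving the cut edges as the main way in. Remove the vitreous and stain free-floating for longer.

- Peel off the vitreous before recording. If it clings, treat briefly with collagenase and hyaluronidase.
- Float the retina off the paper and fix in 4% paraformaldehyde for 30 to 60 minutes. Fragile pieces can be lifted off after the first 10 minutes.
- Block overnight in 5% serum with 0.5% Triton X-100.
- Rock in primary for 3 to 5 days at 4 °C, keeping the Triton and adding 0.02% azide. Allow 1 to 2 days for secondary, washing for several hours after each.

If the center stays weak, equilibrate in 30% sucrose and freeze and thaw two or three times before blocking.

Try this first on halves of one recorded retina, one on paper and one free, with a nuclear stain. Intact nuclei in unlabeled patches suggest poor access, whereas missing or condensed nuclei indicate damage, calling for gentler handling and better perfusion. RBPMS is a safer counting marker than Brn3a, which declines in stressed cells. Before counting, check that labeling spans the full depth of the ganglion cell layer in a central confocal stack.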